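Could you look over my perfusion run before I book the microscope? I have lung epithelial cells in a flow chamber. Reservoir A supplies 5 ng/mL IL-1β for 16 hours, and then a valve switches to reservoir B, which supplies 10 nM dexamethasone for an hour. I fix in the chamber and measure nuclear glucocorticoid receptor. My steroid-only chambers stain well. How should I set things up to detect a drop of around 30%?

Put 5 ng/mL IL-1β in reservoir B too. Your valve currently washes the cytokine away just as the steroid arrives, and inhibition built up overnight need not survive that hour. Expect about 100% of the steroid-only signal as designed, and about 70% with cytokine in both reservoirs. Cytokine in B alone should do little, since prior exposure also seems necessary.

These estimates rest on limited evidence, so check them under flow. Run cytokine in A, B, both and neither, with identical valve switches, and divide each nuclear intensity by the steroid-only value.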